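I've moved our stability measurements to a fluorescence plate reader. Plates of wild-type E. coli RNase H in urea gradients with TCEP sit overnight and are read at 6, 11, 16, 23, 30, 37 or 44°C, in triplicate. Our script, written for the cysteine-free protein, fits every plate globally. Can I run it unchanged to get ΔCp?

Two of your wild-type plates are below 15°C, where this protein's apparent ΔG levels off despite TCEP. The effect needs one cysteine, so your script has never encountered it, and a global fit would understate ΔCp.

Restrict the fit to 16–44°C, using ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, where Ts and ΔHs are the temperature and enthalpy at maximum stability. Overlay the two cold plates, and report them as excluded if they sit systematically high beyond replicate and prediction error. Finally, check that dropping 16°C changes little.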